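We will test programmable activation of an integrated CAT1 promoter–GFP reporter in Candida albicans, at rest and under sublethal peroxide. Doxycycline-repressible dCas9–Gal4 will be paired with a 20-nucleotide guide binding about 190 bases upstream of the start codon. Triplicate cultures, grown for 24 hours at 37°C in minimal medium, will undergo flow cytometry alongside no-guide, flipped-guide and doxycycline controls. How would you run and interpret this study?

If this study misled you despite clean controls, the likeliest hidden step would be the guide binding the native CAT1 promoters as well as the reporter. Extra catalase could clear peroxide faster, so the activated strain would experience less stress and appear less inducible. All your controls remove targeting at both places together, so none would reveal this. To reverse the comparison, though, faster clearance would have to outweigh direct reporter activation. With the modest activation likely from one guide, and dilute cultures given a fresh pulse, I would expect at most some compression of the response.

Bound dCas9 could also obstruct a stress regulator such as Cap1. It covers only a few tens of bases, however, so it would need to cover an essential element or block initiation. A site 190 bases upstream of the start codon is a reasonable activation position, and nothing given suggests such an overlap. Serious obstruction would also show up as lower stressed GFP than in the no-guide strain, so it is unlikely to fool you.

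I would run the study as planned, keeping doxycycline present throughout growth in the repressed controls because GFP is long-lived. Split each culture into fresh medium at the same low density, with or without peroxide, and read after roughly one to two hours. Gate on live single cells of comparable size and morphology, subtract autofluorescence, and compare median GFP. Expect a modest guide-dependent increase at rest that doxycycline removes, with peroxide still inducing the reporter and the combination probably giving the highest signal. That pattern supports programmable activation with a preserved stress response. Report absolute fluorescence alongside fold induction, since a raised baseline can shrink the fold change without any interference. Only if stressed GFP falls below the no-guide value would I add dCas9 without Gal4 and measure peroxide clearance.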